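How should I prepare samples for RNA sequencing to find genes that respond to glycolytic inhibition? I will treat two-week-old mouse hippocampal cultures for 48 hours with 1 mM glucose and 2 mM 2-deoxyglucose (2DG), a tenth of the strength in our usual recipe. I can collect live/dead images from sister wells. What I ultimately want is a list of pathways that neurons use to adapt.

Change the mixture first, or your pathways may reflect dying cells. At this ratio, death rises as both sugars fall, while 10 mM glucose with 20 mM 2DG preserves survival. The evidence is limited, so trust the direction and assume no cut-off. Testing low glucose alone cannot clear a mixture.

Start at 10/20 mM. Compare dead-cell fractions through 96 hours against normal medium and 10 mM glucose with mannitol replacing 2DG. Check for lower NADH/NAD+ than in the mannitol control at two hours, an indirect sign of inhibition. Sequence once inhibition is evident and survival matches both controls.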